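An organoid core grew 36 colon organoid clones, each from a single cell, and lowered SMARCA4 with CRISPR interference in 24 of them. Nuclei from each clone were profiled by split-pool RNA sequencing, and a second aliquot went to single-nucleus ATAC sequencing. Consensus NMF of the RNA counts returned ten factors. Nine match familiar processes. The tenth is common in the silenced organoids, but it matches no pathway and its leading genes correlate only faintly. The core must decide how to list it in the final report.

**1. Why is "residual" a premature label?**

If each nucleus derepresses a different subset of genes, NMF can pool those genes into one factor whose users hardly resemble one another. Dropping it would hide that diversity, and naming it as a state would imply false uniformity.

**2. How should the core test it?**

Fit both arms together, scale usage to sum to one per nucleus, and check that the factor rises with silencing while another captures baseline identity.

For every factor, take the top 20 genes and the top 5% of nuclei with nonzero usage. Draw up to 100 nuclei 200 times, recording median pairwise Pearson correlations between nuclei and between genes. Use a coherent program as a benchmark. Repeat the gene correlations in equally sampled usage bins, since a variability axis stays incoherent even in the highest.

For clones with at least 20 nuclei, compute dispersion as the median distance to the clone centroid in 30 principal components. Take its Spearman correlation with median usage.

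The decisive comparison is with shuffled data. Permute each gene independently across nuclei, using 1,500 variable genes plus the factor's top 50, and refit at rank ten on 30 shuffles. Compute every null factor's nucleus similarity and correlation with the observed dispersion. Test for lower similarity and higher correlation using P = (1 + null values at least as extreme)/(1 + null factors).

**3. What else is needed before labeling it?**

Correlate every factor's clone-level usage with median ATAC peak entropy across nuclei, using well-detected regulatory peaks, and look for a positive association specific to this factor. Confirm that associations survive depth matching and hold among silenced clones alone. Judge replication by these properties, because the genes may change.

If the results agree, report a signature-poor axis of transcriptional variability. If usage tracks quality, call it technical, and otherwise leave it unresolved. Prior support covers one regulator in pancreatic cancer lines, so these organoids need their own calibration.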